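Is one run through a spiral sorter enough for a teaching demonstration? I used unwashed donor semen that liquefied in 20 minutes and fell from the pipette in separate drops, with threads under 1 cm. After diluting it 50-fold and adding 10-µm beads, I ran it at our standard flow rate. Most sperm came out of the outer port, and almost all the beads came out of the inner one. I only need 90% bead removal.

Yes, provided your count meets that target. First runs become unreliable when unwashed semen is viscous, with threads beyond 2 cm. Large beads can then travel outward with the sperm until a pass or two has conditioned the fluid. Your threads were under 1 cm, so you should get separation immediately, as your beads indicate.

Calculate removal as usual: one minus the number of beads in the outer fraction divided by the number loaded. If that is at least 0.90, record your sperm recovery and use the sample.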